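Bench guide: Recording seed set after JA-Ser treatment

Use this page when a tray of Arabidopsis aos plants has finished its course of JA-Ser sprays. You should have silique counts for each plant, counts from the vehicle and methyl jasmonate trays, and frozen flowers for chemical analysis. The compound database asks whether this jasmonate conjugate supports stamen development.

1. Require reproducible rescue by identically applied JA-Ile before entering a negative. Sprays of this active hormone usually leave plants sterile, so JA-Ser could fail despite being active.
2. Accept no substitute control. Methyl jasmonate works reliably and free jasmonic acid occasionally, but neither demonstrates conjugate delivery.
3. Disregard whole-flower detection as proof of delivery, because the material may lie outside responsive anthers.
4. Without JA-Ile rescue, enter "inconclusive" and change the route or assay. Evidence across formulations is scant, so test each with JA-Ile first.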